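Washing algae before extraction is meant to ensure that only their internal selenium is measured. Plain saline, however, leaves selenite clinging to the cells, and the analysis counts it as taken up. Phosphate in the wash removes more of it.

Flushing a bacterial flow chamber has a similar purpose. Without a brisk flush, cells that have merely settled are imaged as biofilm, and a strain that barely sticks looks moderately capable. Neither instrument knows where the intended object ends.

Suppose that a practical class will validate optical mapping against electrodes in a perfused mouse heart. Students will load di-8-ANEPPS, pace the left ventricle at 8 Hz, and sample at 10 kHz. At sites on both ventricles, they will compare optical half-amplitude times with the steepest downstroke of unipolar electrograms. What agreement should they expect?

The optics do not know where a wall ends either. Over the thick left ventricle, the light comes essentially from that wall. Over the thin right one, the septum probably adds its share, as surface selenite adds to an extract. Later activity there would make the optical time trail the electrode, while a whole-heart average would conceal much of the disagreement.

Expect errors near zero for uniform upstrokes. Right ventricular upstrokes often have a second, slower phase, and limited evidence puts these about 2 ms late. Since this contribution cannot be washed away, students should identify it by shape and retime all traces at their derivative peaks, expecting the error to fall to about 1 ms. They should tabulate optical minus electrical time separately for each region and shape.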